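A hasty observer, seeing a rat artery respond to a chemical stimulus but not to flow, would call it healthy and insensitive to flow. Yet one brand of the euthanasia drug pentobarbital can nearly abolish that response, while another spares it at the same dose, possibly because their additives differ.

Immunologists face a similar trap with the protein alpha-1-antitrypsin. Fluid from blood cells treated with some preparations dampens an inflammatory signal, whereas other preparations do little at equal concentration. The difference probably lies in the state of one sulfur-containing group after purification.

In both cases, the name on the bottle leaves an influential property unspecified, and the behaviour of one product is mistaken for general biology.

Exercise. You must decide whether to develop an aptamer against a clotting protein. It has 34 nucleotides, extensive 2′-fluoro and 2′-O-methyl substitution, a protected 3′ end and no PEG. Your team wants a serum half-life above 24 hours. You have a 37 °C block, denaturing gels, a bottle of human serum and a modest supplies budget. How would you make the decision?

Solution. "Human serum" is as incomplete a description as "pentobarbital" or "alpha-1-antitrypsin". Here the unstated property is nuclease activity. A harsh bottle could end a worthwhile project, and a gentle one could conceal a weakness.

The analogies cannot tell you the size of the effect, but half-lives of such aptamers can differ more than tenfold between sera. Even an approved drug's oligonucleotide can pass or fail the 24-hour rule.

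Obtain at least three independent sera without heat inactivation. In each, incubate the candidate beside the unPEGylated oligonucleotide of the drug pegaptanib, matching concentrations and serum fractions. Sample at 0, 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, and fit the loss of full-length material. Advance the candidate if it equals or beats the benchmark in reactive serum and lasts long enough for its purpose in the ordinary ones.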